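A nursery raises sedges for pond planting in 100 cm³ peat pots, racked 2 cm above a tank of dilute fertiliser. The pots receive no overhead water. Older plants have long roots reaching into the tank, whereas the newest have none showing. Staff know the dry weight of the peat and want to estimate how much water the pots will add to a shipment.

Stored water reflects supply minus losses. Before roots cross, supply is negligible and peat dries. Afterwards, surface tension may draw roots into a wick. Capillary lift in millimetres is about 15 divided by channel radius in millimetres, so a 0.5 mm radius clears this 20 mm gap. Even three clinging roots can sustain over 70% water by volume, or 70 g per pot.

Therefore, count bundled, separately rooted and unconnected pots before moving any. Oven-dry samples from each class, multiply mean grams lost by the class count, and add the products. Sampling matters because the 70% figure is unconfirmed for sedges.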